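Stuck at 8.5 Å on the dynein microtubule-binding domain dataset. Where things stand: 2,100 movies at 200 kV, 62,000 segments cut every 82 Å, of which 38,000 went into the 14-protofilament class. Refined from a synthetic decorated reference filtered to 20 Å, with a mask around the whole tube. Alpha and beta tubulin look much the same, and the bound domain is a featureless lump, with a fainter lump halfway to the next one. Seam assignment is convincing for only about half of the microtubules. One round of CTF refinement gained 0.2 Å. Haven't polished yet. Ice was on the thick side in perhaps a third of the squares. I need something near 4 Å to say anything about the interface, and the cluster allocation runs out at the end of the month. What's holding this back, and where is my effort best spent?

Your main limit is almost certainly mixed alpha/beta register from misassigned seams. The ghost lump halfway along and the lookalike tubulins both point to it.

Run the 14-protofilament class through MiRP, binned for speed, enforcing one rotation and register per microtubule. First, reconstruct only the convincing half as a quick test. The ghost should fade and alpha's longer S9-S10 loop should emerge as resolution improves.

Then symmetry expand, giving up to 530,000 sites, subtract, and classify without alignment using a mask covering both lumps (try four classes, T of 20 to 40). This also works if seams stay ambiguous. Locally refine the occupied, correctly registered class, unbinned.

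Leave polishing, repeat CTF refinement and dropping thick ice until the final week. Tubulin may approach 4 Å, but the domain will probably lag.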